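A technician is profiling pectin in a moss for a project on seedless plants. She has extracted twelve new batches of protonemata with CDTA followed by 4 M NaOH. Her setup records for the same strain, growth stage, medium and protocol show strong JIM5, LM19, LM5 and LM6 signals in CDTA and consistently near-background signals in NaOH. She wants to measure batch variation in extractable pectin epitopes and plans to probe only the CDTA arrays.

An antibody can report only what an extract contains, and the solvent that releases pectin depends on the plant and tissue.

**Question 1. When does probing only CDTA give a misleading picture?**

It misleads when a substantial part of the pectin signal emerges in alkali. Spikemosses are the clearest case, since their homogalacturonan, galactan and arabinan epitopes are released mainly by NaOH. For them, every pectin antibody should go on that extract first. This includes JIM5, which can detect homogalacturonan after 4 M NaOH even though the treatment removes esters. Untested material needs a pilot on both extracts, because neither habit nor ester chemistry establishes that the alkali spots will be blank.

**Question 2. Does that concern apply to these batches?**

It does not. Her records already cover both extracts for this material under these conditions. The alkali share, calculated as NaOH signal / (CDTA signal + NaOH signal), is consistently close to zero for all four antibodies. LM19 was among them, so the weak JIM5 signal is not concealing a pool of unesterified homogalacturonan in the NaOH extract. The conventional allocation has been verified for her moss, and being seedless gives it no reason to behave like a spikemoss.

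**Question 3. How should she carry out the comparison?**

She should go ahead with CDTA alone. First, she prints replicate dilution series from each batch, matched for starting wall mass. Next, she probes separate arrays with the four antibodies and includes a control without primary antibody. She then subtracts background, selects an unsaturated dilution for each antibody, and averages the replicate spots. Finally, she compares the twelve batches one antibody at a time and reports the variation as semi-quantitative differences in CDTA-extractable epitopes. Her question requires no additional NaOH arrays.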